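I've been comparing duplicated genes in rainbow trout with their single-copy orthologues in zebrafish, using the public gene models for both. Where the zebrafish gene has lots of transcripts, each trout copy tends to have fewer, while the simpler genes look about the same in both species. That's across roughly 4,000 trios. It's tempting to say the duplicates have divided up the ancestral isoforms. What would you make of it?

My first bet is regression to the mean plus uneven annotation. Genes picked for high counts in zebrafish will tend to have lower counts in any imperfectly correlated annotation, while genes with one or two transcripts have little room to fall. Zebrafish also has manual curation, which adds many retained-intron and partial models. Having 4,000 trios removes neither bias.

I would test it in this order:

1. Check both complete annotations for an abrupt ceiling in transcripts per gene, which would lower only isoform-rich counts. Ensembl's Atlantic salmon (release 112) stops at ten, possibly a technical cap, though trout may not. If you find one, pool counts at or above it in both species, then see whether excluding those trios changes the conclusion.
2. Repeat the comparison with genes that returned to single copy in trout, matched for zebrafish transcript count, exon number and expression. A similar drop there means you don't need duplication to explain it.
3. Reverse the selection. If transcript-rich trout genes look simpler in zebrafish, regression to the mean is at work.
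4. Recount distinct, complete coding intron chains using one provider, such as RefSeq, and keep only pairs that synteny assigns to the salmonid genome duplication.
5. If a deficit survives, map homologous exons and look for complementary losses. Partitioning predicts that each copy keeps ancestral splice forms the other has lost, which counts cannot distinguish from simple loss.

For that last step, use RNA-seq from matched tissues at similar depth, and add northern pike, a closer relative that lacks the salmonid duplication. PhyloFish covers all three species. Events shared by pike and zebrafish but split between the trout copies would be persuasive candidates.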